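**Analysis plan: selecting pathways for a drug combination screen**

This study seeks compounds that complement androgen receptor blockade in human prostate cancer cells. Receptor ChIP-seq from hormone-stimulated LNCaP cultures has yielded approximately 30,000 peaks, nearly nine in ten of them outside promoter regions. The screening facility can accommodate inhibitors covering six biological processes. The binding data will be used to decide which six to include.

We will assign peaks through enhancer-gene links wherever available and to the nearest gene in all other cases, discarding none. Distance alone overlooks targets beyond intervening genes, while incomplete link catalogs alone sacrifice sensitivity. Either error could exclude a relevant process from the screen.

**Regions.** Peaks within 5 kb of a transcription start site will take the nearest gene. Enhancers will comprise DNase hypersensitive sites and CAGE-defined elements pooled across cell types, with promoter windows excised. No extension to 1 kb will be applied, because it degrades performance much more often than it improves it.

**Targets.** An enhancer will receive all genes supported by direct ChIA-PET contact, CAGE expression correlation or DNase signal correlation. Enclosure within a common CTCF loop will not qualify. No new contact data will be generated.

**Completion.** All remaining sequence will be assigned by nearest start site. The advantage of using links depends on this step, so testing will begin only once every peak has a gene.

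**Enrichment.** Poly-Enrich will test GO biological processes, adjusting for assigned sequence length, at FDR < 0.05.

**Validation.** For the receptor and a panel of other factors, each factor's annotated processes of 15–2,000 genes will serve as positives. Equal numbers of size-matched negatives, excluding closely related terms, will be drawn ten times, and F1 = 2TP/(2TP + FP + FN) will be averaged. A paired Wilcoxon test will compare the map with nearest-gene assignment, holding peak sets constant because scores increase with peak count. Withheld factors will confirm the choice.

**Selection.** The six highest-ranked significant, nonredundant processes with available inhibitors will enter the screen.

**Limitations.** Validation relies on proxy annotations and rewards coverage. The map finds more true targets at some cost in precision, so choosing a compound on the strength of one enhancer-gene pair will require stricter evidence from LNCaP cells.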